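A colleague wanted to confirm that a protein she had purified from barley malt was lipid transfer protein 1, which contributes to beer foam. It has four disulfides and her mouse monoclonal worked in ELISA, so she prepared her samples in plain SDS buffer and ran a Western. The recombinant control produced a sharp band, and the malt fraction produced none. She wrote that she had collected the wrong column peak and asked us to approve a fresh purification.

Calling this the wrong peak could send the right protein down the sink. The blot shows only that the antibody did not detect the malt fraction without reductant. Her control demonstrates that the detection reagents function, but it does not validate that treatment for natural protein. Peanut Ara h 2 illustrates the danger: monoclonal 1C4 binds the recombinant either way, yet may be wholly blind to protein from roasted nuts until it is reduced. Disulfides and ELISA success were insufficient grounds for her choice of buffer.

Before repurifying, she should test the malt fraction itself with and without DTT. She needs two 4× buffers, each containing 40% glycerol, 4% SDS, 200 mM Tris at pH 6.8 and a trace of bromophenol blue, with 300 mM DTT in just one. Both fraction and control go into each, three parts sample to one part buffer, making the reduced samples 75 mM in DTT. After 10 minutes at 95 °C, she should run 2 µg per lane on twin gels, keeping the treatments well separated.

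One twin gets Coomassie. The other goes onto nitrocellulose for blocking and probing. Reasonable starting dilutions are 1:1,000 for the monoclonal and 1:5,000 for alkaline phosphatase anti-mouse, with BCIP/NBT as substrate. A further blot with polyclonal serum would help, because it does not depend on a single epitope.

She should then keep whichever preparation makes the malt protein detectable. A correctly sized band after reduction would support its identity despite her first result. Positive stain and serum with a negative monoclonal would point toward a recognition problem before absence or misfolding. Darkness relative to the control will not tell her how much she has.

Her antibody may behave differently from 1C4, which is a single, unexplained example. Some antibodies lose binding on reduction, so both treatments belong on the repeat.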